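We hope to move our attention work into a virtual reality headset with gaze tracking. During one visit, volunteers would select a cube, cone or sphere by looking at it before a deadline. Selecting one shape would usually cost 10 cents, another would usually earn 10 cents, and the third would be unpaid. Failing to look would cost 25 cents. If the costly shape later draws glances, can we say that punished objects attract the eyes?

You would be crediting punishment for glances you had rewarded, since looking saves at least 15 cents. Replace the fine with negative feedback alone. In single-session speeded color search at 10-cent stakes, people given such feedback still get about two-thirds of loss trials right.

Gaze may be less persistent, so pilot the full training, track misses by shape, block and person, and ask which shape cost money. Always present the shape with the fewest successes, and compare later glances against the trained unpaid shape. Launch once volunteers both learn the loss and keep looking.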